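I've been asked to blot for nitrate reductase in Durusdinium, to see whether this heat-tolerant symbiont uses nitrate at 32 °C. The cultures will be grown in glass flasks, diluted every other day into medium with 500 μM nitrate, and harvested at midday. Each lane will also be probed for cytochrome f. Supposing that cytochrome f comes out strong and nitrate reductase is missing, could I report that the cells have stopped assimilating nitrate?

The usual worry would be that these tough cells hadn't broken, but strong cytochrome f would show that protein had been extracted.

I'm less comfortable with judging whether a process runs by how much of its enzyme I can see, in cells that have long been adjusted to their supply. A catalyst is used over and over, so a pool too small to detect may keep up with steady demand. Here the frequent dilutions hold the supply constant, and the blot sets the detection limit. I could end up blaming heat for a lane that would have been just as empty at 26 °C.

Symbiodinium and Breviolum give little or no nitrate reductase band while growing on this much nitrate, although the small-pool explanation is untested. Their strong bands appear when nitrate returns after starvation. I can only suspect the same of Durusdinium, but that is enough to stop me reading a blank as either lost assimilation or a failed assay.

At both temperatures, I'll save replete samples and move three exponential cultures into nitrogen-free medium for four days. I'll take a baseline, add 500 μM nitrate without ammonium in the light, and harvest at three and six hours, adjusting those times if a pilot shows no reproducible rise. Purified plant enzyme will go on the same gel. If induced cells give a band near 110 kDa, the replete blank probably reflects low abundance. Before saying anything about assimilation, I'll measure incorporation of labelled nitrate.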